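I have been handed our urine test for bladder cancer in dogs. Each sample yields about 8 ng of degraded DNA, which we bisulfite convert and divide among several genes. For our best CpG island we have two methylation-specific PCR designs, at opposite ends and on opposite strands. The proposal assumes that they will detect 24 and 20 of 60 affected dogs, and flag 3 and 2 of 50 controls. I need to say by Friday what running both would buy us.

Most people would keep the better assay and forecast about 24 dogs either way, since methylation usually spans an island. But a methylated tumor only gives a signal if one of its templates reaches the tube, and my tubes will hold very few. Fragmentation separates the two regions, and conversion makes the strands separate templates. Each assay gets its own draw of molecules, so they may well find quite different dogs.

I will therefore start from independence. The number positive by either assay is U = a + b − ab/N, or 24 + 20 − 480/60 = 36.

Next I need a modest discount, because a dog that sheds heavily helps both assays. With M as the larger single count, the forecast is M + k(U − M). Taking k = 0.7 gives about 32 dogs, eight more than the better assay alone.

The controls get the same arithmetic. U is about 4.9 and the forecast about 4.3, so specificity would slip from 94% to around 91%.

At the bench, I will keep both amplicons short and run both on every sample. Either one amplifying makes the island positive. I will keep the stronger signal and count the island once in the panel score.

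The 0.7 rests on thin evidence from human urine, and our pair could be largely redundant or effectively independent. I need a pilot on real dog urine, as cell line DNA will not be fragmented the same way. From the pilot's single counts and combined count C, I will estimate k = (C − M)/(U − M), bootstrapping dogs for an interval. If repeating one assay on a fresh aliquot adds as many cases, that will support sampling as the cause.

The second assay stays if its extra cases justify its extra false positives. Then I will recheck the panel threshold against our target specificity.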